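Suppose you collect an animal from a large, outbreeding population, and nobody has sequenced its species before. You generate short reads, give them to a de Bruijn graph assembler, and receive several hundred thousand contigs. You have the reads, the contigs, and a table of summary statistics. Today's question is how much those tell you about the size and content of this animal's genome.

Those contigs come from a graph that branches wherever the two chromosome copies differ. Above roughly 1% heterozygosity, nudging one parameter can splinter the result. Redundant pieces may add half again to its length, although real sequence goes missing. So map your reads back, remove duplicates, and measure depth and SNP density. Are both below what the raw k-mers predict? Suspect separated alleles. Are both locally high? Suspect collapse. Evidence on which settings fail is thin, so try neighboring values and keep a contiguous assembly that fits the predictions.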